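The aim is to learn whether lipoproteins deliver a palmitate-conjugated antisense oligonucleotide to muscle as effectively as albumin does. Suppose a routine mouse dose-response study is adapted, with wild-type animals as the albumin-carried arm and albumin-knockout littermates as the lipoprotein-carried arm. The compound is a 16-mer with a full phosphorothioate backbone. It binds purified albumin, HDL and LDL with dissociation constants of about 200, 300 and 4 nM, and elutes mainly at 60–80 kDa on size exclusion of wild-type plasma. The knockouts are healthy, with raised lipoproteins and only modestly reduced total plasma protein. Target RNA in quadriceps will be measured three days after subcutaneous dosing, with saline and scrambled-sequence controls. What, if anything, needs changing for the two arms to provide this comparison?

The comparison requires the oligonucleotide to travel mainly on albumin in one arm and mainly on lipoproteins in the other.

After absorption, it partitions according to each binder's concentration divided by its dissociation constant. Typical mouse values of roughly 400 µM albumin, 10 µM HDL and 0.1 µM LDL give weights of about 2,000, 30 and 25. Albumin should therefore dominate in wild-type plasma despite LDL's tighter binding. Elution at 60–80 kDa agrees, although it cannot distinguish albumin from similarly sized proteins.

Removing albumin would hand the compound to lipoproteins if they were the only alternatives, and their raised levels would help. However, LDL has limited capacity and could saturate at micromolar drug concentrations. More importantly, a full phosphorothioate backbone binds many plasma proteins independently of the palmitate. Albumin normally makes up about half of plasma protein, so the modest fall in total protein implies that others have increased. Just 100 µM of these, binding at 1 µM, would have a weight of 100 and rival the lipoproteins. Transferrin and histidine-rich glycoprotein are candidates, and the three purified-protein measurements exclude neither. Any unbound compound could also be lost through the kidney.

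Equal quadriceps knockdown could consequently mean that another protein replaced albumin, while weaker knockdown could reflect faster clearance. Saline and scrambled controls cannot separate these explanations, and the wild-type elution profile does not show where the compound goes in knockouts.

The knockout arm therefore cannot yet be called lipoprotein-carried. Before the dose-response study, fractionate plasma from dosed animals of both genotypes by size exclusion, covering the intended dose range and quantifying compound in the lipoprotein, smaller-protein and free fractions. Proceed with the carrier comparison only at doses where lipoproteins carry most of it in knockouts. Otherwise, these arms test only whether muscle activity requires albumin.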